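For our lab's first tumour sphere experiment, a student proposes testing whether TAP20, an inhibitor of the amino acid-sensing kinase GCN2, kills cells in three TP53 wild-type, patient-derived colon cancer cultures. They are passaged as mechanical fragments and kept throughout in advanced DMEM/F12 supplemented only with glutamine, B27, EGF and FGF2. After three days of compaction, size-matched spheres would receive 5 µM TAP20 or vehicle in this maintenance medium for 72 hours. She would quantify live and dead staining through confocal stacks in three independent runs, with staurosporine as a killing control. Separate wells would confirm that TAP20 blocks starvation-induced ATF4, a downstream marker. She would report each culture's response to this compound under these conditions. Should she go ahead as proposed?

What could make this experiment give a misleading answer? The medium is the first candidate, because advanced DMEM/F12 is rich in amino acids and GCN2 may be fairly quiet in it. B27 also supplies antioxidants and insulin, which can favour survival. Those features could make the spheres insensitive, and would undermine a claim that these tumours never need GCN2. She intends only to report their response in this medium, however, so an absence of killing would be a valid result.

Next I would ask whether anything in the culture routine creates a stress that the drug then exploits. Wild-type p53 could matter if a selection agent or damaging additive were present, but the listed supplements include neither, and there are no other kinase inhibitors to interact with TAP20. Mechanical passaging injures some cells, yet it preserves cell contacts, and three days of compaction allows recovery. Treatment then takes place in the same medium, so no withdrawal of growth factors coincides with dosing.

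At 5 µM, TAP20 might act on other kinases, and blocking ATF4 induction would not prove that any death came through GCN2. Again, her claim concerns the compound. The ATF4 wells show that it is active on the pathway, and because they are separate, their starvation cannot affect the viability comparison.

As for the readout, spheres can have dead centres, and both dyes and light penetrate them imperfectly. Size-matched vehicle spheres share those limitations, while staurosporine shows whether induced death is detectable in this material. Staining dead cells directly also avoids mistaking slower growth or lower metabolism for killing, which is a real hazard with an inhibitor of nutrient sensing. Three independent runs are reasonable for finding a substantial, repeatable effect in each culture.

I cannot predict whether the spheres will die, but I am confident that the design supports the limited conclusion she plans to draw. Yes, she should go ahead as proposed.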